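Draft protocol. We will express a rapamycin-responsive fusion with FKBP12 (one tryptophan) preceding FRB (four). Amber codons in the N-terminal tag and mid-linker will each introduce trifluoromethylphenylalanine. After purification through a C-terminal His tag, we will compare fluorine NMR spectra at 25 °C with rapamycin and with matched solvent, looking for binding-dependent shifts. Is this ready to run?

Comments. Truncation at either amber codon is the natural worry, but those chains lack the C-terminal tag and will be washed away.

Labelling twice, with the tryptophan-poor domain leading, resembles a layout that performs badly in fluorescent rapamycin sensors. Those rely on binding to relieve contact quenching. Their dye works best beside FRB, and a second dye lowers the response, possibly through mutual quenching that never lifts.

All of that requires a fluorescent reporter. Your labels report through nuclear resonance, so there is no dye emission for a tryptophan or another label to quench. Neither the order nor the second site needs changing on that account. Proceed as drafted.

1. Express and purify the doubly labelled fusion.
2. Add saturating rapamycin to one portion and matched solvent to another.
3. Record both spectra under identical conditions and compare the peak positions.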